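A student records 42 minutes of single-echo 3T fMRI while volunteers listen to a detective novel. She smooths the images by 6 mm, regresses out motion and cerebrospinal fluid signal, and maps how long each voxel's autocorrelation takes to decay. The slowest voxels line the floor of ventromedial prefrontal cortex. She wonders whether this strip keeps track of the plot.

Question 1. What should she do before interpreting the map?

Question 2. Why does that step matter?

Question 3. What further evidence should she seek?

Answer 1. She should plot decay time against temporal signal-to-noise ratio (tSNR, the mean before denoising divided by the temporal standard deviation), then regress tSNR out. Findings vary between labs, so her own plot matters.

Answer 2. Weak signal near the sinuses might be expected to shorten autocorrelation. After smoothing, it can instead act as slow noise, imitating long neural timescales despite ordinary denoising.

Answer 3. Her residual map should correlate with one adjusted separately from an independent acquisition. Agreement shows structure beyond tSNR, although anatomical artifacts can also repeat.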